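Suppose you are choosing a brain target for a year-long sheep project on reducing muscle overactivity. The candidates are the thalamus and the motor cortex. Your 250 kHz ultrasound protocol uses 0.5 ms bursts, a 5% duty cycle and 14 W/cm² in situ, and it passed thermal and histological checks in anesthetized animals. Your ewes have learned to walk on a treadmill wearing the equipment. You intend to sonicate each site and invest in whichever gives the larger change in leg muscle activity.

That ranking will mean something only if the ewes are undisturbed. At your intensity, most may shake their heads or move abruptly once awake, and you could end up selecting whichever beam path bothers them more. Your safety checks could not reveal this, and neither training nor a low duty cycle rules it out. We do not know the cause, although the scalp meets the beam before the skull weakens it.

Begin by putting doses on a common scale. Multiply free-water spatial-peak pulse-average intensity by about 0.26 to estimate the value inside a sheep's skull at this frequency. Multiply again by 0.05 for the temporal average.

Now comes the step that matters most. Give every ewe a trial exposure of about ten seconds, and watch her. If she reacts, turn it down and try again until she ignores it. Check every beam path, and check any other pulsing scheme separately. Expect to finish around a third of where you began, near 5 W/cm², with an occasional animal near a tenth. These are thinly supported planning figures, so let each ewe decide.

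Write down a level she accepts at both targets and at the off-target site, and use it for all three. Randomize those sessions along with no-ultrasound sessions. Film them so that you can discard unrelated movements.

Next, establish that this dose works. Record electromyography from both hind legs during steady walking, and sonicate for one minute. Average the rectified amplitude in 30-second segments, subtract baseline, divide by baseline and multiply by 100. You are seeking a contralateral fall of a few percent that fades within about two minutes and is missing from controls.

Only then should you compare targets within each ewe. Do not assume that different intensities are equivalent, and choose a winner only if the difference is clear relative to its uncertainty.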